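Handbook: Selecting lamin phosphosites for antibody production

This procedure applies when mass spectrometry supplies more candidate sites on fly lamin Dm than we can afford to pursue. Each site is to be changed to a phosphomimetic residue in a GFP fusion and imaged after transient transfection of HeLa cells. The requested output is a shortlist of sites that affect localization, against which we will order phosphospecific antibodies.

1. Build wild type and every mutant twice, once with a working CaaX farnesylation motif and once with it disabled. This step does most to protect the shortlist. In human cells, at least one phosphomimetic of this lamin, next to the nuclear localization signal, is mainly nuclear when intact but predominantly cytoplasmic without CaaX. Wild type still reaches the nucleus. Screening intact proteins for a rim could discard that site.

2. Express the whole panel in one cell line. Otherwise, a host difference could be mistaken for an effect of the motif.

3. Pair each mutant with wild type of the same CaaX status. Disabling the motif weakens rim targeting, so a faint rim alone does not implicate the site.

4. Score about 200 cells per construct at 24 and 48 h, recording both rim signal and distribution. Use "nuclear" or "cytoplasmic" when at least 75% of fluorescence lies in that compartment, and "mixed" otherwise. The masking is incomplete, and cytoplasmic signal is a useful clue even in intact constructs. Note any loss of bright cells, which can bias the later count.

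5. If photobleaching is included, bleach rim, nucleoplasm and cytoplasm separately and compare like compartments. Normal recovery does not clear a site, since the masked mutant is reported to have normal mobility in fly cells when intact.

6. Compare the mutant-to-wild-type gaps at similar expression. If a gap occurs only without CaaX, or is much larger there, record CaaX-dependent masking and retain both backgrounds. Otherwise, continue with intact protein, as some phosphomimetics have no hidden defect.

7. Describe hits as affecting nuclear accumulation in HeLa cells. The assay does not distinguish import from retention, and unmasking has yet to be shown in fly cells, so use both backgrounds in any follow-up there.

8. Enter "no detected effect" only for mutants that match wild type in both backgrounds. Shortlist for antibodies the sites that differ reproducibly in either.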